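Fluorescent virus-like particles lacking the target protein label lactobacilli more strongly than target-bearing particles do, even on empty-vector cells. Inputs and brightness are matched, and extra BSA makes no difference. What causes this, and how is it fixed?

My best bet is that producer-cell glycoproteins on the particles bind lectins on the lactobacilli, and the target protein partly masks or displaces them. BSA does not compete for sugar-binding sites. Since empty-vector cells show it too, your displayed binder is not the cause. Bare particles overstate background, so subtracting them understates capture.

Add 50 mM methyl-α-D-mannopyranoside (9.7 mg/mL) to PBS with 2% BSA for samples and controls alike, unless your binder recognises mannose. The lectin explanation is unproven and strains differ, so first run both preps on both strains with and without sugar. Target-free binding should fall while capture holds. If not, titrate the sugar or try another.

Teichoic acids and other adhesins can also bind membranes, so next compare 150, 300 and 500 mM NaCl at pH 7.4 in both binding and wash buffers. Wash the cells well first, since leftover culture acid can promote adsorption. Also try preblocking for 30 minutes with a tenfold excess of unlabelled, target-free particles, and titrate the fluorescent ones down. Avoid detergent if they are enveloped. A better matched control particle carries an irrelevant protein of similar size, glycosylation and density, or ideally the target with its epitope mutated.

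Another possibility is that the target-free prep is more aggregated, so each binding event delivers more fluorescence. A further one is that it contains more producer-cell vesicles, DNA or free dye, which matched inputs would not reveal. Size exclusion removes free dye, nuclease deals with DNA, and a density gradient helps with vesicles. If the particles carry VSV-G or another envelope protein, check that the control has not incorporated more of it, and omit it if you can.

To tell these apart, run both preps on empty-vector cells untreated, in high salt, and after five minutes at 5,000 g, rematching fluorescence after the spin. Improvement with salt points to charge, while improvement after spinning, especially with bright clumps under the microscope beforehand, points to aggregates.

Even with sugar, judge specificity by comparing display and empty-vector cells with the same target-bearing prep, then competing with soluble target. If background still swamps the signal, confirm the binder using labelled soluble target and consider another host, such as Lactococcus lactis.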